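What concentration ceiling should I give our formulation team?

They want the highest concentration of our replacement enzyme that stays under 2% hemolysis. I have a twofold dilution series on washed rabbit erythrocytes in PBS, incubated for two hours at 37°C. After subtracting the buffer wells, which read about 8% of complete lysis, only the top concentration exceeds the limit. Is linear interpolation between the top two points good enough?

Interpolating now could set the ceiling too high. Your background is four times the limit, and it may be smaller in the enzyme wells, because protein can stabilize washed cells that would lyse in bare buffer. You may be subtracting away real damage.

Repeat the series with bovine serum albumin (BSA) in the same buffer, matched at every concentration by molarity, and also by mass if the sizes differ greatly. Convert absorbances using 100 × (A_enzyme − A_BSA) / (A_full − A_BSA). Check small excesses against another inert protein, then interpolate where that curve crosses 2%.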